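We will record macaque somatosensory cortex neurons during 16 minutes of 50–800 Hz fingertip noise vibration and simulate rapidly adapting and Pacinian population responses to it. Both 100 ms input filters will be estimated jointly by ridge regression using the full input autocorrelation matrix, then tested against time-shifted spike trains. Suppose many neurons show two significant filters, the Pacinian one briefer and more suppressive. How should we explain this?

We will read this result as evidence that many cortical neurons combine signals from both fibre classes and use them differently. Rapidly adapting input supplies a longer, more excitatory drive that largely sets the firing rate, while Pacinian input acts briefly, with more suppression, and is suited to shaping when spikes occur.

Both simulated populations follow the same vibration, so we must consider whether a neuron driven by one could appear to receive both. That would happen readily if each filter were a separate spike-triggered average. Here, the filters are estimated together, and the full autocorrelation matrix includes the correlations between the inputs at every lag. Each filter therefore reflects what its input explains once the other has been taken into account.

This separation would fail if the inputs were nearly interchangeable, in which case the ridge penalty would divide the weight between them. However, rapidly adapting fibres respond mainly to the low end of this band, whereas Pacinian fibres are most sensitive at around 250 Hz and follow much higher frequencies. Sixteen minutes of broadband noise provides thousands of stretches of filter length in which the two can differ. Any weight shared through the penalty would also tend to resemble a weak copy of the real filter, which is a poor explanation for a second filter that is briefer and more suppressive. The time-shifted trains, meanwhile, establish how large a filter would arise by chance.

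The briefer Pacinian filter fits the precise phase locking of these fibres, since long integration would average away their fine timing. Because the afferents themselves are excitatory, the suppression points to inhibition recruited along the pathway, although the filters cannot locate it. We will report functional convergence of the two classes, with rapidly adapting input contributing mainly to response strength and Pacinian input mainly to temporal pattern.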